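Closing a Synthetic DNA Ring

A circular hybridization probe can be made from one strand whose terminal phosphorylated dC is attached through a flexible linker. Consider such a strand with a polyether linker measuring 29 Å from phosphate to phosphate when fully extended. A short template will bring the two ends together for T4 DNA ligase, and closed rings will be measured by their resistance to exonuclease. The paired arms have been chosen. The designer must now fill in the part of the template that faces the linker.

Ligation yield across a flexible linker depends on whether the unpaired bases opposite it fit within its reach or can loop out. Adenines look attractive because they stack like a helix, but a long, stiff stack can hold the ends apart.

Begin by multiplying the extended linker length by 0.79 to estimate its typical span, here about 23 Å. Then calculate the span of n stacked bases in ångströms, with m = n + 1:

d = √[(3.3m)² + (20 sin(17.3° × m))²]

Two bases give 18.6 Å, which suits the common hexaethylene glycol linker. Three give about 23 Å, which suits this one. Make them thymidines, because these tolerate excess length much better. With an overlong spacer, choosing adenines can cost more than tenfold in yield.

The looping explanation is inferred, and the rule rests on one linker and one model junction. Therefore, order templates with two, three and four thymidines, and follow ring formation over time. Keep ATP at or below 33 µM so that stalled adenylated intermediate does not obscure the comparison.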